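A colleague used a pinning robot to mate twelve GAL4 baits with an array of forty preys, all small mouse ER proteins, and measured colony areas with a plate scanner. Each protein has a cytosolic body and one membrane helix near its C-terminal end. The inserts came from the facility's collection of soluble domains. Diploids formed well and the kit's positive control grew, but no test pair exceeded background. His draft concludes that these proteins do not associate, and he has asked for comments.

Data like these arise when a cloning pipeline removes hydrophobic segments and the resulting fragments are scored as though they were whole proteins. For tail-anchored proteins, the discarded region may be the binding surface or may hold the partners in position. Its loss can blank an entire array while mating and kit controls look perfect. The robot and scanner still depend on the same GAL4 reporters, and those can respond selectively to proteins with their anchors in place. The conclusion should wait for the following work.

1. Check each topology, setting aside multipass proteins and those with luminal binding domains.
2. Reclone the complete coding sequences through their native stop codons, removing only a cleavable signal peptide if one is present. Attach the GAL4 domains N-terminally and prepare each protein as bait and prey. These clones form the primary array, and they are the most important change.
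3. Retain the existing fragments as comparisons, provided they end just before the helix. Pin intact against intact, both mixed combinations, and fragment against fragment, in each orientation.
4. Add empty vectors, an unrelated tail-anchored ER protein and, where possible, close relatives. A soluble control says nothing about indiscriminate helix association.
5. Scan both histidine and adenine selection plates, and immunoblot the fragments before interpreting their failure.
6. Classify each pair. Growth only with both anchors, given clean controls and expressed fragments, shows that the signal requires those regions. It does not demonstrate direct helix contact, because localization changes too. Growth of two fragments shows that the cytosolic parts suffice. Growth with the unrelated anchor suggests stickiness.
7. Verify hits in mouse cells by co-localization and reciprocal co-immunoprecipitation, comparing N-terminally tagged proteins with and without anchors.

Support for this design comes largely from one plant family, and no success rate is known. A small pilot plate would be sensible. Pairs that remain negative may still bind and merit a split-ubiquitin test.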